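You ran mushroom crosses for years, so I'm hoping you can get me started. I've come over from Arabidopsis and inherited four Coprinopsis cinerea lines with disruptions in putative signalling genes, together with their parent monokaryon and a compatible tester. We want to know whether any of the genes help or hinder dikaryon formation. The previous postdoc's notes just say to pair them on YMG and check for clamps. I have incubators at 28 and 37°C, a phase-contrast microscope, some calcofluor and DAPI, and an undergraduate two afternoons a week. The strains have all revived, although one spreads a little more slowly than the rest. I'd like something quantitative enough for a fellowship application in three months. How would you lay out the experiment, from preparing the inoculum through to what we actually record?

I'd measure how quickly the dikaryon appears and spreads through each partner, since a final clamp check misses both acceleration and delay.

- Grow all strains on YMG at 37°C in the dark, and cut 5 mm plugs from actively growing margins. Measure each strain's radial growth alone, so slow growth isn't mistaken for poor mating.
- Pair each mutant and the parent with the tester, plugs 5 mm apart, including self-pairings as negative controls. Pilot the parent cross, looking twice daily to choose sampling times.
- For migration rates, place tester plugs at the edge of established, equally sized mutant or parent colonies, and vice versa. This separates accepting nuclei from donating them. Start the slow line earlier.
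- At roughly 12, 24, 48 and 72 hours after contact, subculture small plugs from 5, 10 and 20 mm into the recipient, using separate plates each time, and score outgrowth for clamps.
- Record time from contact to first clamps, distance dikaryotised and the fraction of 50 septa with fused clamps. Calcofluor helps reveal unfused pseudoclamps, and DAPI confirms paired nuclei.

Run three plates per condition in three independent weeks, with your undergraduate scoring coded photographs. Allow two weeks for the pilot and six for replicates, leaving a month to confirm the best candidate and begin complementation. If everything happens too quickly to resolve, use 28°C.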